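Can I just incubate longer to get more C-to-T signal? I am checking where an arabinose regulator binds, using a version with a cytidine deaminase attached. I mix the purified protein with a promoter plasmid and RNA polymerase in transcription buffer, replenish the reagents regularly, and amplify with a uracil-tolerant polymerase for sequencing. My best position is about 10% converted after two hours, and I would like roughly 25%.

Most people would extend the incubation using f = 1 − exp(−kt), and here that is right. Longer exposure can backfire in growing bacteria, where editing may peak around a day and then fall, probably because edited cells are outcompeted. Your DNA is in buffer, so nothing reproduces and converted molecules cannot be outgrown.

Your numbers give k = −ln(0.90)/2, or about 0.053 per hour. Reaching 25% takes −ln(0.75)/k, or roughly five and a half hours. Provided the enzymes stay active and the DNA stays intact, incubate for six hours and sequence as usual.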